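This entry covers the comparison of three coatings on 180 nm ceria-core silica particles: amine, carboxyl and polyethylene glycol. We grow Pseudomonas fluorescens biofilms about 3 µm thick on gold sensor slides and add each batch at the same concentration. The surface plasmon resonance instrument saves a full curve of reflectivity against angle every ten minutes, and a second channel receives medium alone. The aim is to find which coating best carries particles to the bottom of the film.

A 3 µm film is much thicker than the 300–400 nm that the plasmon senses. Within that basal zone, arriving particles raise the resonance angle while biofilm loosening lowers it, so the angle can fall for around eight hours whether or not particles penetrate. Use reflectivity at the dip minimum as the early readout, because particles that scatter or absorb near the gold make the dip shallower.

1. Fit each dip locally for its angle θ and minimum reflectivity R. Do not normalise scans individually, since that can erase depth changes.
2. Inject once both values plateau, so that growth is not mistaken for uptake. A small, temporary rise in R during growth is expected.
3. With t₀ as the injection time, calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Subtract the medium-only changes to remove drift, and plot both against time.
4. Rank coatings by the size and speed of a sustained rise in ΔR beyond control and replicate variation. This is the deciding step, since an early negative Δθ proves neither detachment nor failed entry.
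5. Plot ΔR against Δθ. Upward movement suggests penetration even when the trace runs leftward, whereas a horizontal trace suggests weak interaction.
6. Continue for 24–48 hours if possible, because a later angle above baseline supports basal accumulation.
7. Check for an increased basal imaginary refractive index using a Fresnel model with separate basal and bulk layers. Heterogeneous films will fit poorly.
8. Confirm depth by confocal imaging, because restructuring can also raise R.

Do not rely on the waveguide feature near the total internal reflection edge. It can vanish as the edge rounds, which also happens during maturation.

The evidence covers one species and one particle type, so timings may differ. Keep size, composition and concentration matched. Smaller or plain silica particles may penetrate without measurably raising R.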